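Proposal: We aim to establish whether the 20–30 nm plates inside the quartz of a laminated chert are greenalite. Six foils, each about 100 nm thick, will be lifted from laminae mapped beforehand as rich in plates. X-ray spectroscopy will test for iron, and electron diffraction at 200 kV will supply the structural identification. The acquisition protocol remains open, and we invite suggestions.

Review: Such small foils might be expected to miss the plates, but the prior mapping makes that unlikely. The protocol should instead be built around the target being a minor part of a wholly crystalline column. In that geometry the major phase supplies the strongest reflections, and also redirects the minor phase's beams to positions that neither would produce alone. Here quartz occupies at least seven tenths of the path. Conventional low-dose work would leave it intact, and real superlattice spots could be overlooked or accidental ones accepted.

I recommend deliberately amorphizing the quartz before collecting the patterns for indexing. At this voltage and thickness it becomes disordered sooner than enclosed greenalite. The evidence is practical experience, with no known mechanism, so include a trial on a sacrificial plate. Should that plate fade as fast as its host, fall back on low-dose nanobeam diffraction wherever plates span a thinner part of the foil.

The methods should put calibration and texture images first, because the treatment cannot be undone. Each target then gets an initial pattern, followed by illumination of the complete selected area, beginning at imaging intensity and never reaching a fully focused probe. The endpoint is a diffuse halo near 4 Å with sharp mineral spots still in place. Note flux and time to guide later grains.

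Specify edge-on final patterns, with camera length and beamstop set to separate spots 0.43 nm⁻¹ apart. Since other layer silicates also give 7.2 Å, the acceptance criterion should be that spacing together with the roughly 23 Å superlattice, on several plates.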